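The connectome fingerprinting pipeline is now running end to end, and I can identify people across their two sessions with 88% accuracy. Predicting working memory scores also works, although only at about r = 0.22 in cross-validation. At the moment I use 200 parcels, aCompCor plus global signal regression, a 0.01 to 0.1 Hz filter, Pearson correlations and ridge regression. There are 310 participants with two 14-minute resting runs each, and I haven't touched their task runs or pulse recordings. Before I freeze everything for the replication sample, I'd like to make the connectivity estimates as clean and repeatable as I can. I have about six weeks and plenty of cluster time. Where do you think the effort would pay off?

I'd put most of the effort into adding the task runs, because more minutes per person is usually the surest route to reliable connectivity. Your r = 0.22 is respectable for this sample size, so expect modest gains.

- Spend two weeks denoising the task runs like the rest data, regressing out task responses, and pooling connectivity weighted by usable duration. The replication sample will need comparable runs. If your scores come from a scanned task, exclude that run.
- Give one week to tangent space connectivity with Ledoit-Wolf shrinkage, which often predicts better than Pearson. Estimate the reference within training folds.
- Use another to compare 400 parcels and censoring at about 0.2 mm framewise displacement, filtering respiration from the motion estimates if your TR is short.
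- Try pulse regressors for a few days at most, since aCompCor and global signal regression already remove much of that noise.

Choose among these using between-session edge reliability and residual motion dependence. Identification alone can mislead, because stable artefacts also identify people. Keep sessions separate for those checks, then pool them for prediction.

Keep ridge, and use the remaining time for repeated nested cross-validation, with any relatives in the same fold and age, sex and motion controlled. Where results tie, freeze the simpler pipeline. The replication needs about 160 people for 80% power at your current effect.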